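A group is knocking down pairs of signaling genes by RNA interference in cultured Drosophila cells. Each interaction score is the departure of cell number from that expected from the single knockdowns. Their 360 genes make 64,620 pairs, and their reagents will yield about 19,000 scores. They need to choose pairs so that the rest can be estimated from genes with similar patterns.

Start from one well, which links a gene to a partner. That partner helps compare genes A and B only if it was tested with each. Sampling a fraction f at random makes this happen with probability f × f. Among N genes, each similarity therefore rests on about Nf² partners, here only 31.

Suppose instead that m randomly drawn genes are paired with every gene. This requires m(N − m) pairs with outsiders and m(m − 1)/2 among themselves. Equating the sum to the budget, roughly fN²/2, gives m ≈ N(1 − √(1 − f)). At low coverage this approaches Nf/2, so overlap falls in proportion to coverage instead of its square. Better neighbor selection is the likely reason this layout can win once half or more of the pairs are missing.

The group should therefore test 54 random genes against everything, using 17,955 pairs, and spend the remainder on random outside pairs. The benefit is inconsistent across labs and may not carry over to fly cells. They should check predictions against those outside scores, excluding them from every step of model building.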